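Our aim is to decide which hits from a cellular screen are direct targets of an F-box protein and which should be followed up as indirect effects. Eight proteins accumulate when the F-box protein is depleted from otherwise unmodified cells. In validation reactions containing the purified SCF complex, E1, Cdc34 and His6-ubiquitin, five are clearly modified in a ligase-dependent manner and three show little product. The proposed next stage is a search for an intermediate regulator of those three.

The screen relied on the cells' own ubiquitin, whereas validation used a His6-tagged form. That tag can greatly reduce modification of particular substrates, so five successes do not show that the assay was fair to the other three. The search for an intermediate will wait for the following analysis.

Each weak hit and one strong hit will be assayed in parallel with 75 µM His6-ubiquitin or 75 µM untagged ubiquitin, keeping Cdc34 and all other components constant. We will quantify the unsaturated, unmodified band U on substrate blots and compare initial ligase-dependent rates of conversion, defined as 1 − U(t)/U(0).

A hit that recovers selectively will rejoin the candidate direct targets, and any ranking will be redone with untagged ubiquitin. Similar gains in weak and strong hits will suggest a general tag or stock defect. Hits that remain weak will undergo E2, folding, binding and priming checks before we pursue indirect mechanisms.

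Support for the tag effect is limited, so we do not assume recovery. The five positives remain valid in vitro.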